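Rapid library preparation is meant to get DNA ready for a Nanopore sequencer in minutes. If your extract is weak, you pipette more. Unfortunately, the buffer from one extraction system reportedly inhibits the reaction, with its azide a possible culprit, so people limit the volume or exchange the buffer.

Veterinary laboratories face something related when they test cat faeces for parasites. Inhibitors survive DNA extraction and slow the PCR until infections are missed, and a solvent wash beforehand eases this. Whether the stowaway comes from a bottle or from the animal, it makes the next enzyme underperform.

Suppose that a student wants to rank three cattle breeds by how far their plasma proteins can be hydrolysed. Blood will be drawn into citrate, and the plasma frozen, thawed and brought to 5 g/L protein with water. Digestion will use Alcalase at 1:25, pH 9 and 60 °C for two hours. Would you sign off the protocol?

This plasma has stowaways from both sources, anticoagulant from the bottle and salts from the animal. Which solutes do the harm is unknown, but the values will come out low. If their amounts differ between samples, the student could also mistake that for a difference between the breeds' proteins.

And using little sample won't save this experiment. At 5 g/L, dialysable components still suppress measured hydrolysis by roughly a third, giving about 13% where 19% is attainable. We need the equivalent of the buffer exchange. Have the student dialyse each plasma cold, in 14 kDa tubing, renewing the distilled water until it stays around 1 µS/cm. Each then needs a new protein measurement before dilution and dosing. Run an untreated portion alongside, and rank the breeds on the dialysed results.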